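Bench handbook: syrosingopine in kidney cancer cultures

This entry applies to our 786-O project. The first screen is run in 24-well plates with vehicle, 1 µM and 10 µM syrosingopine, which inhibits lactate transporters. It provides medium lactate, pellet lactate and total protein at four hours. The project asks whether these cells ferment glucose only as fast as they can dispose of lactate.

1. Track intracellular pH (pHi) with a calibrated ratiometric dye at both doses. Slight acidification from drug or medium slows glycolysis, so even high pellet lactate with low output is inconclusive.

2. Measure permeability, because dose does not reveal it. Keeping drug present, load with 30 mM lactate for five minutes, then remove lactate rapidly. Calculate P = (initial rate of pHi rise × separately measured intrinsic buffering capacity)/([H⁺]in[lactate]in), where [lactate]in = 30 mM × 10^(pHi − loading pH).

3. Sample matched, strongly buffered wells over 16 hours and use the slopes after any lag, because retained lactate can drive export back up.

4. Test tolerance to added L-lactate, since recovery varies among labs and cells. Pancreatic cancer lines can recover, breast cancer and osteosarcoma lines may stay suppressed, and lactate itself restrains glycolysis in mouse T cells.

5. Plot flux against P, both relative to vehicle. Preserved flux means compensation, and proportional loss at stable pHi supports an export limit. If pHi dropped, reproduce that drop with acidified, drug-free medium to see how much loss it explains.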